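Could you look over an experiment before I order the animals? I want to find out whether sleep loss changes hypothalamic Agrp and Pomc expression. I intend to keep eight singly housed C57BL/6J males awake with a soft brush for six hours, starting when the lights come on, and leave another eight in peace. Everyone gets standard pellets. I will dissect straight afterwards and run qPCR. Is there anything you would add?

Add a pilot measuring food eaten and body weight against baseline days and controls. Your genes respond to hunger, and mice kept awake can end roughly 5% lighter despite available pellets, eating little extra. Labs get different results, including more than doubled intake.

Should yours overeat, withhold food from both groups and check weight again. Should they lose weight, try a third, undisturbed group fasted to match, and confirm that it sleeps. This is a reasonable starting control, though not a validated one. Dissect before rebound eating, and report any change that fasting mimics as possibly metabolic.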